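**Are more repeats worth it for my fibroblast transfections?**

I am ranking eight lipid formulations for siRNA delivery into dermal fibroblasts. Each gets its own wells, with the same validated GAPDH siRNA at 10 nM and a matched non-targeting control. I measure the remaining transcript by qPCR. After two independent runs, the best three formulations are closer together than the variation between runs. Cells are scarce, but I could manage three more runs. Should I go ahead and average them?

**Accepted answer**

Yes, further runs are a good use of those cells.

Repeats stop paying when you rank genes that are each targeted by different siRNAs. Every sequence then brings its own off-target bias, which repetition cannot average away. In such screens it can be better to pool four siRNAs per gene, stop at duplicates, and buy new sequences. Labs have had mixed results with pooling, so test it against singles, using another vendor's library as the reference, if you later screen genes.

You use the same siRNA with every formulation, so differences in sequence cannot be driving your ranking. Your uncertainty comes from variation in cells, transfection and measurement, which independent repeats do reduce.

Carry the three finalists through all three extra runs with freshly prepared complexes. Calculate ΔΔCt against each formulation's matched control, compare formulations within each run, and average those differences with confidence intervals. Check viability as well. If the finalists still cannot be separated, choose the gentlest or the cheapest.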